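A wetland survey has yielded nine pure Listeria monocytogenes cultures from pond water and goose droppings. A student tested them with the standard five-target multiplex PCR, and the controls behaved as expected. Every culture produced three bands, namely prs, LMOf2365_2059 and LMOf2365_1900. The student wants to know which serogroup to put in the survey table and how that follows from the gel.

Start with what makes a band. A product appears when its target gene is present, whereas serotype is defined by O and H antigens. The key works because particular genes and antigens are usually inherited together.

Normally, prs marks the genus, LMOf2365_2059 marks the 1/2b and 4b groups, and LMOf2365_1900 distinguishes the 4b group. Remove that last gene from a 4b strain, as in the clone ST782, and only prs and LMOf2365_2059 remain. A 1/2a strain that loses lmo0737 and gains LMOf2365_2059 arrives at the same pair. That two-band pattern therefore cannot establish 1/2b, however often the PCR is repeated, and it calls for core-genome comparison or full O and H serology.

Both routes end in a lane without LMOf2365_1900. All nine cultures have that band, so neither route applies, even though they came from water and wildlife. The ordinary key is appropriate. The student should enter PCR serogroup IVb, which covers 4b and the rarer 4d and 4e, and list multiplex PCR as the method.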